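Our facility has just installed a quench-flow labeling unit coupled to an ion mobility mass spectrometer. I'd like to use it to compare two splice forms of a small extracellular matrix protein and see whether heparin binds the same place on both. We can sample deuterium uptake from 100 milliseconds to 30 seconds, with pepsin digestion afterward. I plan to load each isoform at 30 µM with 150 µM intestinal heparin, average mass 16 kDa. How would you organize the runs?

Load about five protein molecules per heparin chain, and titrate each isoform from there. Your planned mixture has the reverse proportion. Chains this long can recruit several proteins and may encourage aggregation, so even an equimolar dose can suppress exchange everywhere and spoil peptide recovery. Both isoforms could then look alike whatever their true sites. This happens in the sample syringe, where faster mixing and ion mobility cannot undo it.

First, make three samples per isoform, at 5:1, at 2:1 and without heparin. To get heparin in mg/mL, multiply the protein concentration in µM by the chain mass in kDa, then divide by 1000 times the ratio. You need 0.096 and 0.24 mg/mL.

Second, establish that each isoform binds at the salt concentration used for labeling. A shift on size exclusion will do.

Third, put every mixture through a short deuterated run, perhaps at 1, 10 and 30 seconds. Your instrument helps here, since limiting heparin may protect only at early times. Judge uptake, coverage and peak shapes against the matching free isoform, as an unlabeled digest says nothing about blanket protection. Look at split envelopes individually, because aggregated, tightly bound, or mixed free and bound populations can produce them.

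Fourth, settle on the lowest dose giving a confined, repeatable footprint with good coverage. Cut back if everything is protected or peptides drop out, and add a little more if nothing moves.

Finally, compare the isoforms using regions that emerge first and deepen with dose. Regions needing more heparin may be indirect, while a silent region could still be a contact at partial occupancy. Positive surface patches support direct binding, whereas neutral or disordered stretches may be folding or associating. Confirm any isoform difference by mutagenesis.

Support for this ratio is limited and other groups' results are mixed, so test it in replicate. Weaker binding or physiological salt may demand more heparin.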